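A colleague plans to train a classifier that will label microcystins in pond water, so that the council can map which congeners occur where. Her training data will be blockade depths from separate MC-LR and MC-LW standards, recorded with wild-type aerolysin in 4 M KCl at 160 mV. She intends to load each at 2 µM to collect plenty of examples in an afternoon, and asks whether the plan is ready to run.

The loading needs to change, because the map depends on clean training events. At 2 µM, both standards give two-level blockades that hinder identification and often fail to clear, so the classifier would learn from distorted depths. MC-LW does this even at 50 nM. She should inspect the raw traces before adding more analyte, and dilute if steps appear, which restores usable events. If clean, promptly clearing events are scarce, she can try longer recordings. She should keep 160 mV and load 50 nM MC-LR and at most 25 nM MC-LW.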